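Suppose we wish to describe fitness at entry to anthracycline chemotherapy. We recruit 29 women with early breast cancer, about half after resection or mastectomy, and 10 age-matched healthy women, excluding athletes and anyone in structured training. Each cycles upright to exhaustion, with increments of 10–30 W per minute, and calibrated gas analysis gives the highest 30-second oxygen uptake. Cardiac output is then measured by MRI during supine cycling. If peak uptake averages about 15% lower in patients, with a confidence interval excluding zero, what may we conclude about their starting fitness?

If this comparison misled you despite good calibration, the likeliest unseen step would be the decision to stop pedalling. A gas analyser measures a submaximal effort just as accurately as a maximal one, and women who are sore or anxious after surgery might stop early. To explain the whole gap, though, patients would need to stop about 15% short on average, or about 30% short if only the operated half were affected. That is unlikely in leg exercise to exhaustion, and it would be evident in your peak heart rates and respiratory exchange ratios. Differences in ramp rate usually change peak uptake much less than this.

The other possibility is an unusually fit comparison group, since ten volunteers for an exercise study may be more active than their peers. Age matching and excluding athletes and structured training remove the main sources of that bias. What remains could alter the size of the gap, but gives little reason to expect it to vanish. Recent surgery and reduced activity may also lower uptake, but those are real parts of the condition in which patients begin chemotherapy, which is what you want to describe.

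You can conclude that these patients enter chemotherapy with lower peak aerobic fitness than comparable healthy women, by about 15% with the uncertainty your interval shows. Report both absolute and per-kilogram uptake. The deficit predates anthracyclines, so later changes should be judged against each patient's own baseline. It does not establish that cancer itself or cardiac impairment is the cause, and the supine MRI is best treated as complementary evidence because posture changes the exercise response.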